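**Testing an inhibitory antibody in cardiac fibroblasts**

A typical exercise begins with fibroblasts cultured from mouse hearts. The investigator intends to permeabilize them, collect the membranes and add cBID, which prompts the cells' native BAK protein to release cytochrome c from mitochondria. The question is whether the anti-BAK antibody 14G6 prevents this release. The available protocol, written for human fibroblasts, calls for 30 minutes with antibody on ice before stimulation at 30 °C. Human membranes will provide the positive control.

The antibody step must be carried out at 30 °C for the mouse samples. In fibroblast membrane fractions, 14G6 binds and blocks mouse BAK efficiently after a warm pre-incubation but poorly after one on ice. Human BAK is blocked after the ice step, so the unmodified protocol yields a convincing positive control and a misleading impression that the antibody is specific for the human protein.

Begin with 5 µg of 14G6 per 50 µL of mouse membranes and hold the mixture at 30 °C for 30 minutes. This dose and time are starting values carried over from the cold protocol, and they are not guaranteed to abolish release. Add cBID only when the pre-incubation is over. After the assay, spin down the membranes and compare cytochrome c in the supernatant and pellet.

Give the same warming to tubes without antibody, without cBID and without either. The first defines uninhibited release, while the last reveals any leakage from warming itself, which calls for a shorter or cooler step. Pre-incubate the human control on ice, and report each species' result together with its pre-incubation temperature.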